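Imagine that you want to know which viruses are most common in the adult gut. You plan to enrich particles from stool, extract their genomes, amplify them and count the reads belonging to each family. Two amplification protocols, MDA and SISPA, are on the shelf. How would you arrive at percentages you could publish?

Whichever you pick, Microviridae can fill around nine-tenths of your reads. Swapping MDA for SISPA needn't change that, and getting the same answer twice doesn't make it true, since both might share a bias. We have paired results for only a few people, and laboratories don't all find the same thing, so look for yourselves. Take a Microviridae phage and a dsDNA phage from your sample, and measure their ratio by qPCR, at several short sites each, before and after amplifying. If the balance moves toward Microviridae, publish abundances measured without amplification.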